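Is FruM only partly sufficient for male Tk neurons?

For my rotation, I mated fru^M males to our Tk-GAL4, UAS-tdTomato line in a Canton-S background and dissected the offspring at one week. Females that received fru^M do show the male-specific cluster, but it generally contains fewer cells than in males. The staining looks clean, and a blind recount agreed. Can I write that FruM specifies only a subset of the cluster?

Your Canton-S reporter parent contributed a wild-type fru allele, making those females fru^M/+. That genotype specifies this cluster incompletely, whereas fru^M/fru^4-40 females reach male numbers. Each has a single FruM-producing copy, so the partner allele matters, for reasons still unknown.

Move fru^4-40 into your tdTomato line and repeat the cross. Count both female genotypes separately beside +/+, +/fru^4-40 and fru^M/fru^4-40 males, and base your sufficiency claim on the deficiency females. Don't substitute fru^FLP to gain a label along the way. It is a hypomorph, so it represents neither a null nor wild type.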